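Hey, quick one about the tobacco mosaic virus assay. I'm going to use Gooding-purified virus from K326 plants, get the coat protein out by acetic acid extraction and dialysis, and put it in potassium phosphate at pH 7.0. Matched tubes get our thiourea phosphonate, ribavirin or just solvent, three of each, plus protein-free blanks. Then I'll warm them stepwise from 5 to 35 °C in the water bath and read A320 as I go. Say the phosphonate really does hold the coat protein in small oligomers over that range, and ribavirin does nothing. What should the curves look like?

Let's sketch what A320 sees. The protein barely absorbs there, so we're reading scattering, which grows with particle mass. Coat protein assembly is entropy-driven, so warming takes us from small oligomers towards disks and short stacks or helices. Phosphate holds its pH well over this range, but pH 7.0 doesn't favour long rods. Disks alone give roughly 0.01 absorbance per mg/ml in a 1 cm cell, so we want several mg/ml and an ionic strength around 0.1 M.

Could something ride along from the preparation? Host protein would have to aggregate enough to rival that signal. But virus purification removes most of it, acetic acid precipitates the RNA and denatures many remaining contaminants, and dialysis removes the acid and salts. Little precipitating PEG should survive the pelleting and resuspension steps either. With a clarified stock shared by all tubes, these traces are unlikely to create or hide the difference.

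What about the additions and handling? An aromatic thiourea could absorb at 320 nm or come out of solution in the cold, but blanks containing the compound and read at each temperature cover that. Solvent can nudge assembly, but at a low, matched percentage it acts equally throughout. Cold cuvettes can fog, so we keep their faces dry and read promptly after equilibration. None of this should reorder the curves.

So, after blank subtraction, we draw all three starting low and close together at 5 °C. The solvent curve rises on warming, probably most clearly from around 15–25 °C upwards, with the exact onset depending on protein and salt concentrations. Ribavirin lies on top of it. The phosphonate curve stays low and nearly flat, with the widest gap at the warm end. We should expect a modest control rise without visible cloudiness, and it should largely reverse on cooling.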